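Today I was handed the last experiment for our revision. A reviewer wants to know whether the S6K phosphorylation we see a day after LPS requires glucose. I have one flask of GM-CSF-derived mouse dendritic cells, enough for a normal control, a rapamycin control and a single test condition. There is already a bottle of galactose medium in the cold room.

That bottle is tempting, but it would waste my only test lane. With galactose, these cells make up their energy through mitochondria, so AMPK never applies the brake to mTORC1. I would probably see unchanged pS6K and give the reviewer the wrong answer.

I need a real shortage, so I will use 1 mM glucose against 10 mM, with dialysed serum and nothing replacing the missing sugar. I will count live cells and probe pACC for AMPK activation. If pACC climbs while pS6K approaches the rapamycin level, I can report glucose dependence.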